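Dear colleague,

An antibody counts only the sites it can reach. On blots, one antibody against the lipid carrier ApoE gives weak signals when the protein bears sialic acid sugars, possibly because they cover its site. Extra sugar can thus pass for reduced secretion.

Likewise, vesicles that a precursor-specific antibody misses are often said to hold cleaved protein. Yet they appear in cells with no detectable cleavage, perhaps because folding or a partner conceals the precursor. Both errors confuse unseen with absent. Now to your question.

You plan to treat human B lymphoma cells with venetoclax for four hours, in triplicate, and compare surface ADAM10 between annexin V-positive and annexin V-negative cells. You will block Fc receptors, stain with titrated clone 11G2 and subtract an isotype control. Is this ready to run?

You too are trusting one site in two different surroundings. Your counterpart to the sugar is phosphatidylserine, the exposed lipid that annexin detects. You might report a loss from dying cells that never occurred.

On apoptotic T cells, 11G2 staining nearly vanishes while ADAM10-dependent shedding rises, probably because this lipid pulls the epitope against the membrane. I only suspect it in B cells, but 11G2 alone cannot make your comparison. Sugars can be digested away, whereas here you need another measurement. Sort intact cells from both populations, surface-biotinylate equal numbers on ice, capture with streptavidin and blot denatured mature ADAM10. Believe a fall in staining only as far as the blot confirms it.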